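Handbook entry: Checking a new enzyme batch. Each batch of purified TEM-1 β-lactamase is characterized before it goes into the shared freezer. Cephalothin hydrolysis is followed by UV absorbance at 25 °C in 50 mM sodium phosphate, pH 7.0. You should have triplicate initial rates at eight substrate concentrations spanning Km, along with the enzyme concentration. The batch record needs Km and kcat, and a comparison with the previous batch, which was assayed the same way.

The enzyme here is TEM-1, which phosphate barely affects. With KPC-2, phosphate competes with substrate (Ki about 7 mM), so this buffer would inflate Km and IC50 values severalfold and call for dilute HEPES with NaCl. That concern does not apply to this batch.

1. Keep the 50 mM phosphate, because matching conditions makes batches comparable.
2. Fit v = Vmax[S]/(Km + [S]) without correction, since buffer competition is negligible.
3. Divide Vmax by enzyme concentration, because kcat allows comparison between preparations.
4. Record both constants with the buffer composition, so the next check can match it.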